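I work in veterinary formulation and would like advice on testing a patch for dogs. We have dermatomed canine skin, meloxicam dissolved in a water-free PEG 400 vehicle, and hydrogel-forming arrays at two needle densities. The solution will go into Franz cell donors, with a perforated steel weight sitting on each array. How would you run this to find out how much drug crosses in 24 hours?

Clamp a rigid open grid over each array, with a thin spacer beneath the grid, before adding any solution. Your vehicle will barely swell the hydrogel, so the needles must stay in the skin to take up water. A perforated weight can let them work free while dry, producing empty receivers that you might blame on canine skin.

1. Measure meloxicam solubility in the receiver medium and add enough co-solvent for sink conditions. A range of 5–30% is reasonable to explore.
2. Check insertion depth for both arrays. Closely packed needles may penetrate less deeply and bring no gain in delivery.
3. Fix skin about 350 µm thick under a 0.5 mm steel spacer ring. The ring surrounds the array and leaves space for it to expand.
4. With dental wax beneath the skin, push the array in for 30 seconds. A flat syringe plunger helps.
5. Cover ring and array with a steel grid 28 mm across and 0.5 mm thick, with about 60 mm² open in the centre.
6. Remove the wax, set the donor on the grid and clamp all the layers to the receiver. This step matters most, so make sure the grid cannot move.
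7. Pipette in about 1 mL of formulation and seal the donor. Dose control cells without needles too, since liquid also touches the surrounding skin.
8. Take the first sample within 15 minutes, as the lag may be very short, and continue to 24 hours.
9. Open every cell, confirm that the needles are swollen and lodged, and stain the holes with methylene blue. An imprint, dry needles and no drug together mean that the array came out.

This arrangement rests on limited work with one hydrogel in newborn pig skin. Try a few canine cells first, and adjust the spacer to your backing thickness and swelling.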